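A hasty reader takes all the labelled RNA on a nitrocellulose membrane to be crosslinked to protein, since free RNA should pass through. Certain membranes, however, retain some free RNA by an unknown mechanism. A sample that was never crosslinked exposes this contribution.

RNA also lingers on the beads that hold vesicles during electrical loading. Enough can survive cleanup to make pulsed and unpulsed vesicles look alike, concealing real uptake. In both methods, equipment intended only for handling keeps some of the substance being measured.

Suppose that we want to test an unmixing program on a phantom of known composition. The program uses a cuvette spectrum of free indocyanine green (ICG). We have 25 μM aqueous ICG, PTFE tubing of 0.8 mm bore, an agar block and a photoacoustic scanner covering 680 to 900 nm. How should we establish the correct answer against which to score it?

Knowing what goes into a narrow vessel does not tell us what remains dissolved. The tubing corresponds to the membrane and beads, and ICG to the lingering RNA. Here retention also changes the spectrum, so subtracting a blank cannot repair it, and a correct program could be marked down for a poor fit.

Aqueous ICG adsorbs to PTFE and appears to aggregate, giving a ring with more nearly equal bands and a peak about 20 nm too red. The phantom must therefore be validated first. Scan the dye with water and absorbance-matched copper and nickel sulfate in identical tubes, and look for a dye ring among filled sulfate discs. Segment whole tubes, subtract background, calibrate on copper and confirm that nickel matches its cuvette spectrum. If the dye alone is ringed and shifted, try another tube material. Score the program only once the dye fills its cross-section and agrees with its own cuvette curve.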